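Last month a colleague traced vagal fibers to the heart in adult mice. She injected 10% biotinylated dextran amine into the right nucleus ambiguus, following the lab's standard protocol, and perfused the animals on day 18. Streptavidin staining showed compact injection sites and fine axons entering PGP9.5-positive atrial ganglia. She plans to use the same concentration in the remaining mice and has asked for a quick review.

She can proceed as planned. The concern at this site arises with AAV, which has been reported to cause abrupt toxicity two to three weeks after injection into the mouse ventrolateral medulla. With an AAV9-CAG reporter, I would suggest diluting to about 1–2 × 10¹² vg/ml and making three 50 nl deposits. Her tracer is a dextran, however, and the mice receive no virus. Diluting it tenfold would only weaken the labeling. She should keep her concentration, provide routine aftercare and continue verifying each injection site.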